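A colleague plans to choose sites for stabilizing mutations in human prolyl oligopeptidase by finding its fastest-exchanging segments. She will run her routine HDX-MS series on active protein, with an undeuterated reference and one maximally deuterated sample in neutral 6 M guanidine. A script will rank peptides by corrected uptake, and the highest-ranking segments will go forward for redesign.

She should prepare the maximally deuterated sample both with an active-site inhibitor and with solvent alone, checking each against the reference. Under her conditions this enzyme reportedly loses some peptides containing proline and alanine, so good candidates could drop out of the ranking. How many an inhibitor saves is unknown.

Any it does save should take their maxima from the inhibited tube. The rest should use the uninhibited tube where present, particularly the catalytic peptide, which may go undetected with a covalent inhibitor. She should rank those peptides and list any without a maximum separately, uncorrected.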